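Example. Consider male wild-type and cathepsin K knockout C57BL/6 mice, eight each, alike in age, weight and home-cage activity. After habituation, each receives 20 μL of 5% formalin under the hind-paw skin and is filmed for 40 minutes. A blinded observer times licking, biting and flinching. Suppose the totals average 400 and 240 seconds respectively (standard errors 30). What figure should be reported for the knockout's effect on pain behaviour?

Formalin activates nociceptors in the injected paw, producing a burst of licking, biting and flinching for about five minutes. After a lull, a longer second phase follows, driven by continued sensory input, inflammation and spinal sensitisation. Timing these responses over 40 minutes captures the first phase and much of the second in a single total.

Since the score depends on movement, a generally sluggish mouse could score low while feeling just as much pain. For that to explain this result, the knockouts would need a motor or arousal deficit large enough to remove a substantial part of their response. Their home-cage activity matches that of the wild types, however, and the scored behaviours are brief, undemanding actions directed at the paw. General inactivity is therefore not a credible explanation for the gap.

The difference is 400 − 240 = 160 seconds, and 160/400 is 40%. The standard error of the difference is √(30² + 30²), or about 42 seconds. This gives t ≈ 3.8 on 14 degrees of freedom, p ≈ 0.002, and a 95% confidence interval of roughly 70 to 250 seconds.

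Report that cathepsin K knockout reduced formalin-evoked pain behaviour by **40%** in male mice, from 400 ± 30 to 240 ± 30 seconds (mean ± standard error, eight per group).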